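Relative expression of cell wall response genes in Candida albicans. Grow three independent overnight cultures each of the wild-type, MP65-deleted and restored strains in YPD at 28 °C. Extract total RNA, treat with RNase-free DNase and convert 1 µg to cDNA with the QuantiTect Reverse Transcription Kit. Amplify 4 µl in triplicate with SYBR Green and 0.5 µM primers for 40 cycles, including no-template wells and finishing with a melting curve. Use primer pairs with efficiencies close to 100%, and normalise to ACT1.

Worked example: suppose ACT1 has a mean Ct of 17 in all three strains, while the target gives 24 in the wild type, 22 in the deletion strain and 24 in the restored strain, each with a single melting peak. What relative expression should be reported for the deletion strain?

Let's follow what reaches the well. SYBR Green reports any double-stranded product, and genomic DNA could give the same melting peak as cDNA, while leaving our no-template wells clean. But we have treated with DNase, and the QuantiTect kit includes its own genomic DNA removal step. To create this difference, surviving DNA would have to supply three quarters of the target signal at Ct 22, selectively in the deletion cultures. After two removal steps that is very unlikely. Even a background at Ct 30 would contribute under 2% of the wild-type signal, and a no-reverse-transcriptase well would readily show its size.

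Could the cleanup itself do harm? Carried-over DNase could degrade cDNA, and extraction residues could inhibit the enzymes. Either should also move ACT1, however, and it sits at 17 in every strain. We have no sign of unequal losses.

So we subtract. Our ΔCt is 7 in the wild type and 5 in the deletion strain, giving a ΔΔCt of −2. With efficiencies near 100%, we report about fourfold expression in the deletion strain relative to wild type, normalised to ACT1. The restored strain is at onefold, supporting loss of MP65 as the cause.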